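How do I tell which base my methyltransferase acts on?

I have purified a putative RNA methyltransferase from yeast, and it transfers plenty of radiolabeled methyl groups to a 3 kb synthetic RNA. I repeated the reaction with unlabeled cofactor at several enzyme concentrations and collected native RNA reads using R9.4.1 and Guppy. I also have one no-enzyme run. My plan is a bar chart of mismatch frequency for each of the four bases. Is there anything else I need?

You need more independent no-enzyme preparations and a comparison at each coordinate. Four bars can miss even abundant adenosine methylation. They can also point to the wrong letter, since U is this setup's most error-prone call and can gain the most mismatches when the modification is on C.

For every coordinate, take the error fraction, mismatches / (matches + mismatches), and compute its enzyme-treated value minus its mean no-enzyme value. Let replicate variation determine your coverage floor and noise limit. Order the coordinates by this difference, then inspect the 5% at either extreme, around 150 each. Your candidate is whichever base is more common at the high end than at the low end and in the RNA overall. Distrust it if it changes with the cutoff or also appears in comparisons between no-enzyme runs.

Support for this procedure is narrow and comes from heavily modified RNA, so sparse methylation may escape it. It can also misassign ribose methylation, making 2′-O-methyl C look like A. Nucleoside LC-MS would check both possibilities.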